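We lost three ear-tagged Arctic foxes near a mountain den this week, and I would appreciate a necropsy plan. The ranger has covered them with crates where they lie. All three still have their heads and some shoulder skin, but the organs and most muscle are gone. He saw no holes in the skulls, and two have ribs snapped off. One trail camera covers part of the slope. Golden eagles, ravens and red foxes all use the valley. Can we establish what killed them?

Possibly, and your best chance may be inside their mouths. With this much eaten, a search for bleeding wounds alone could miss an eagle kill. A fox that fought back, however, may have died holding feathers.

At the site, work on each head before it is moved. Record whether the jaws are closed, as this makes it less likely that anything got in afterward. Open them and look around the teeth and tongue, inside the cheeks and down to the back of the throat. Photograph feathers before touching them, then transfer them with clean forceps to a dry, labeled envelope. Use different envelopes for feathers from the ground. Keep any foreign hair, although its usefulness is unproven. Record tracks and signs of struggle, and collect the camera card.

In the laboratory, continue in this order.

1. Take DNA swabs from wound margins, then skin the head, neck and forequarters. Give most of your time to the back of the neck and the inner face of that remaining shoulder skin. Look for punctures with bleeding around them, separating talon wounds from the paired holes and crushing left by canines.
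2. Examine the bare skulls. Eagles can kill Arctic foxes without piercing them, so the ranger's observation leaves the question open.
3. Inspect the rib ends for tooth marks. Eagles can cut ribs as they feed, and rib damage cannot name the killer in any case.
4. Have the feathers identified by DNA or a specialist, to separate eagle from raven or prey.

Call a death eagle predation if talon wounds show hemorrhage. Call it probable if the mouth holds eagle feathers and nothing points to a different killer. If you have only evidence of feeding, leave it undetermined. A lack of feathers does not exclude an eagle, and any good fat deposits merely argue against starvation.

These criteria rest on little evidence and have not been tested against mammal kills or scavenged remains. Compare each verdict with the footage and field signs, and state your eagle total both including and excluding probable cases.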